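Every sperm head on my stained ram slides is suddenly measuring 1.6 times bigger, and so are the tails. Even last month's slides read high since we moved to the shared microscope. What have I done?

You've almost certainly got a calibration mismatch, and your slides are fine. Staining wouldn't enlarge heads and tails equally, or change slides you've already measured.

Check these in order:

1. The shared microscope may have a 1.6× magnification changer engaged, which fits your factor exactly. Look for a turret, slider or knob between the objectives and the camera, and return it to 1×.
2. The software may be using your old calibration or the wrong objective's profile. A 63× objective read as 40×, or 100× read as 63×, gives almost exactly 1.6. Select or create the right profile.
3. The camera adapter or capture resolution may differ. A 1× adapter in place of a 0.63× also gives 1.6, and needs a new calibration.

The quickest test is to photograph a stage micrometer with your usual settings and measure 100 µm. If it reads about 160, you've confirmed it, and recalibrating will fix any of the three. A haemocytometer grid will do if there's no micrometer. Ram heads should then come out around 8 to 9 µm long.

You can rescue measurements taken with those same settings by dividing lengths by the exact measured factor and areas by its square (2.56 for 1.6). Shape ratios are unaffected. On a shared microscope, it's worth starting every session with a micrometer image.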